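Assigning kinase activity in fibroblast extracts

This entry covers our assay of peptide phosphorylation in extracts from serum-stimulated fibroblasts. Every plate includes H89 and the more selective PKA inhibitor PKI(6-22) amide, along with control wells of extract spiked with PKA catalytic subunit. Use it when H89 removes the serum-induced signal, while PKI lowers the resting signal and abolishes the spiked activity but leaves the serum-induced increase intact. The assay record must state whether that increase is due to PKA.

Record the increase as probably due to another H89-sensitive kinase.

1. Note that the selective inhibitor was PKI. Rp antagonists compete with cAMP and can fail when stimulation raises it, which calls for a retest with three- to fourfold less agonist. PKI binds the catalytic subunit directly, so extra cAMP cannot displace it.
2. Keep the standard serum dose, because the spiked wells show that PKI works in this extract.
3. Test candidates such as S6K and MSK1 with unrelated inhibitors or by depletion, because H89 inhibits them too.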